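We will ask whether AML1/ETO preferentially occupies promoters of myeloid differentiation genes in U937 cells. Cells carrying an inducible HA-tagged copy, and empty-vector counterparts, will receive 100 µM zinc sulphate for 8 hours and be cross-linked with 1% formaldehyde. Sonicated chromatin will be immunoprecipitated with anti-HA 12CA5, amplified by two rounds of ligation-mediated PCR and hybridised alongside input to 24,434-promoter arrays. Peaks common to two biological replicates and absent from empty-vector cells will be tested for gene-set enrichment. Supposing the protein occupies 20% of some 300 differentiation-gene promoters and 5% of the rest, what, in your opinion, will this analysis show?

From the cell's side, the experiment begins with a rise in zinc, which activates metal-response genes and the transgene. Over the following hours, AML1/ETO accumulates, enters the nucleus and exchanges on and off chromatin. Formaldehyde then captures those contacts within minutes. Zinc stress or early effects of the fusion could reshape the accessible promoters, but 100 µM for eight hours is an ordinary induction, too brief for extensive differentiation or selection. The empty-vector cells share the zinc exposure, and the inducer is present up to harvest, so the protein should still be in the stated binding pattern when fixed.

After fixation, the main risk is false peaks. 12CA5 can recognise cellular proteins, and two rounds of ligation-mediated PCR can favour particular fragments. Reproducible artefacts of these kinds should largely recur in empty-vector cells and be removed, input corrects much of the hybridisation bias, and sporadic peaks seldom survive both replicates. The margin is also wide. True binding covers about 60 differentiation promoters and about 1,200 others. Even if false peaks appeared at 5% of all unbound promoters, nearly matching the true peaks in number, the rates would be about 24% and 10%, still a clear enrichment. Erasing it would require errors strongly biased against the differentiation set, for which there is no evident reason.

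Strict filtering will also lose real sites, but similar losses in both groups preserve the ratio. At an illustrative 50% recovery, about 30 differentiation promoters would remain among roughly 630 peaks, against about eight expected by chance.

The analysis should therefore show highly significant enrichment of myeloid differentiation genes, with their promoters called about four times as often as the rest, or slightly less with residual background. They will make up only about 5% of all bound promoters, against 1.2% of the array, which correctly indicates preferential occupancy within a much broader set of targets.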